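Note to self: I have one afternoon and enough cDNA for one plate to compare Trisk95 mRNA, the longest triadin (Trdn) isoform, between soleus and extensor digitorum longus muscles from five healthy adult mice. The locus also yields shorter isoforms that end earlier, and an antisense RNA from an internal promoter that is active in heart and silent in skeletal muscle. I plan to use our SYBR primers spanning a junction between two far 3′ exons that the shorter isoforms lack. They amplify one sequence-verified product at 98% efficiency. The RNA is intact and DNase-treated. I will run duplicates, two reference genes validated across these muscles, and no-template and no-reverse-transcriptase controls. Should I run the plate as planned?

The plate will answer the question if the signal belongs to Trisk95 and is normalised fairly between the two muscles. The shorter isoforms are the first possible source of false signal, since they share much of the transcript. However, they end before the two exons whose junction the primers span, so they offer no template for this product.

The antisense RNA deserves a moment because ordinary cDNA does not preserve strand information in qPCR. Yet its promoter is silent in skeletal muscle, and these are healthy adults with no evident reason for it to switch on. A transcript from the opposite strand would not be expected to contain the same spliced junction anyway. Strand-specific reverse transcription would therefore add nothing.

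The far 3′ position could matter if degradation or incomplete reverse transcription differed between muscles. The RNA is intact, though, and the same amplicon is being compared across samples, so any positional effect should be shared. Genomic DNA is addressed by the junction design, DNase treatment and no-reverse-transcriptase controls. Stray SYBR signal is unlikely with a single sequence-verified product at 98% efficiency, and the no-template wells would reveal contamination or primer dimers.

Soleus is a much slower, more oxidative muscle than extensor digitorum longus, so a casually chosen housekeeping gene could manufacture a difference. Both references have been validated across these very muscles, which removes that objection. Their different fibre composition is itself part of the biology being compared.

Capacity also works out. Ten samples, three assays and duplicates take sixty wells. Even a no-reverse-transcriptase well for every sample and assay, plus duplicate no-template wells for each assay, brings the total to exactly ninety-six. Five mice may miss a subtle difference, but each supplies both muscles, and that pairing gives a reasonable chance of seeing a substantial one.

None of these concerns survives the stated facts, and there is good reason for confidence in the design as a comparison of relative Trisk95 mRNA. The plate should be run this afternoon as planned.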